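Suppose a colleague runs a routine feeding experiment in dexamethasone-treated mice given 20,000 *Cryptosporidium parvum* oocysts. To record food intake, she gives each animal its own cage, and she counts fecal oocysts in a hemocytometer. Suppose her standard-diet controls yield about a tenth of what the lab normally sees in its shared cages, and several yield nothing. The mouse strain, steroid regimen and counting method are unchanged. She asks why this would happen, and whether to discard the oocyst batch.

A quick verdict of bad oocysts would overlook the change in housing. In this model, mice living alone shed less often than grouped mice, and their counts run several-fold to tens of times lower. Her figures would fit that even with a sound batch, and such weak controls leave little room for a diet to show protection.

Why housing matters is unknown. Cagemates may re-expose each other to oocysts, or social stress may aggravate infection, and her data would establish neither.

My review would ask for a repeat with four mice per cage throughout, several cages randomized to each diet, and intake recorded by cage. She can collect pellets directly from each mouse on several days, average them by animal, and compare cage means. The number of independent mice she would need should be multiplied by 1 + 3ρ, with the within-cage correlation ρ taken from grouped controls.

She should keep the batch for now, draw no conclusion about diet, and rerun in groups.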